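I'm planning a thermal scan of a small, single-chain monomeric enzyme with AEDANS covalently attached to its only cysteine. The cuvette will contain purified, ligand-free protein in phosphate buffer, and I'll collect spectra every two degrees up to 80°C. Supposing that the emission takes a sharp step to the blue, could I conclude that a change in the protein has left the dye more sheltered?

Best answer: With a blue step, it's worth asking whether the labelled molecule could have left a partner, since a freed subunit has its own spectrum. Myosin's labelled essential light chain, for instance, can be bluer alone than on the heavy chain. Its thermal step probably signals release, and assigning it requires measuring the free chain.

That explanation needs a complex to begin with. Your enzyme starts as a lone polypeptide with nothing bound, so your first spectrum already is the free state.

The ordinary reading therefore holds: a sharp blue step indicates that the dye has entered less polar or more rigid surroundings as the protein changes, whether through unfolding, aggregation or both. Run the scan as planned, fit the midpoint, and describe it in those terms.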